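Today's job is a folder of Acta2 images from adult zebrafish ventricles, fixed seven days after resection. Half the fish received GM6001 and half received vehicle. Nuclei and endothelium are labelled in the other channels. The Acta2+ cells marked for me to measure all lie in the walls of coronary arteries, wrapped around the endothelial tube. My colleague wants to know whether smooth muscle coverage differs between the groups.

Acta2 signal arises wherever a cell makes this actin, whatever its lineage. That causes trouble when interstitial staining in resected fish hearts is read as fibroblast activation. Those fibroblasts turn on postnb and fn1a/b without measurably increasing acta2, while the interstitial cells gained under GM6001 are negative for a col1a2 reporter and should not be called "myofibroblast-like".

My cells encircle arteries, though, where Acta2 is a sound smooth muscle marker. I will simply divide Acta2-covered perimeter by total vessel perimeter, average within each heart, and compare groups using similarly sized vessels.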